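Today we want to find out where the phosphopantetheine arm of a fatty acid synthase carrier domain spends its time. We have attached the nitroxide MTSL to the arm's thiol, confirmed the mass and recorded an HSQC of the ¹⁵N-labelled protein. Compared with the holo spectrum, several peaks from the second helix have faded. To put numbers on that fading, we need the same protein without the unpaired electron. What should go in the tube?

Keep what is already in it. Finish measuring your paramagnetic amide proton R₂ rates, add a fivefold excess of ascorbic acid from a 200 mM stock, and wait two hours at 25 °C. Don't use DTT or TCEP, which remove the label. Check the pH, make sure the faded peaks have finished recovering, and measure again. Paramagnetic R₂ minus reduced R₂ gives the enhancement, Γ₂.

Many of you would have labelled a second batch with the acetylated analogue, ATSL. But on a swinging arm, even that small change can restrict motion and create two long-lived states, probably by sticking to the surface. The peaks you care about most then double, while the mass spectrometer still shows one species. Divide by one member of a pair, and your intensity ratio comes out about twice too high, making the distance too long. Reduction adds just one hydrogen atom.

The evidence for this behaviour is narrow, and ATSL may suit other proteins. So overlay any reference on holo, count the peaks, and reject it if they have doubled.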